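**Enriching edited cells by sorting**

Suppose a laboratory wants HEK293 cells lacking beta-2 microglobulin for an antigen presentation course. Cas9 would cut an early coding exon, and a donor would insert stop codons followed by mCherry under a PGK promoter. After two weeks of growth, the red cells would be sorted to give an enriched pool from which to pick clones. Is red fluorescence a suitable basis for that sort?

It is suitable. Independently driven markers can mislead when an accompanying coding sequence must be expressed from a native promoter. In patient T cells edited at SH2D1A, for example, such a donor with EFS-driven GFP turns about half the cells green while the missing protein, SAP, stays absent.

The present donor supplies stop codons and a marker, with no protein to restore. Its purpose is to break the gene, so that failure has no bearing on the sort. Gate on live single cells, collect the red population and pick clones as usual.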